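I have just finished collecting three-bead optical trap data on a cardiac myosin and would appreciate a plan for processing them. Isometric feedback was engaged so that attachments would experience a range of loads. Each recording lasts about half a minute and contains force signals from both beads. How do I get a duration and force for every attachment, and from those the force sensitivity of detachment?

The detail that matters is that feedback was engaged. Binding lowers the covariance between beads, but with feedback it can rebound, typically for less than 5 ms, although myosin has not let go. Even insisting on a full return to the unbound level admits these false endings. Their rate adds roughly to the true detachment rate, weakening the apparent force sensitivity. Early fragments also read too low in force, because their supposed baselines are still loaded.

1. Compute sliding covariance with the shortest window that separates bound from unbound, usually 8–15 ms. Fit two Gaussians per recording.
2. Mark candidates that travel from the unbound mean to the bound mean and back. Set their boundaries at the threshold minimizing overlap.
3. Test every gap, which is the crucial step. Estimate baseline force and noise on the motor bead, the one in the steered trap, from long unbound stretches nearby. Unite two candidates only if their gap is shorter than two windows and force does not return to that baseline. Gap length alone would also unite real rapid rebindings.
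4. Now remove events shorter than the dead time, t₀, equal to two windows. Doing this earlier throws away pieces of longer attachments.
5. Average motor-bead force from 2 ms after binding to 2 ms before final release. Subtract the baseline about 4 ms after release, having confirmed that force has relaxed by then.
6. Fit durations t by maximum likelihood to k exp[−k(t − t₀)], with k = k₀ exp(−Fδ/kBT). Here F is resisting force, k₀ the unloaded rate, δ the distance parameter and kBT the thermal energy.

Overlay the joined events on the force trace and report the fraction merged. Inspect those near zero force, where the test tells you little, and remember that slow feedback can conceal a real release and rebinding. The rebounds' cause and frequency are unsettled and the gap limit is provisional, so refit with other limits and without merging.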